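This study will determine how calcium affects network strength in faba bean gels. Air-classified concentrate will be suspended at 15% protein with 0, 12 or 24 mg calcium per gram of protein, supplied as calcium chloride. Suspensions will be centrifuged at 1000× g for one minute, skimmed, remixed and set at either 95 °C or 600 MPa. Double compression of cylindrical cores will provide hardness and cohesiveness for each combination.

The conventional analysis treats hardness as network strength, but hardness also responds to voids. Calcium can weakly gel a suspension so that air survives centrifugation. Because heat coarsens bubbles and pressure shrinks them, this bias follows treatment and will survive replication.

We will therefore base conclusions jointly on hardness, photographed cross-sections and storage modulus (G′), which is generally less sensitive to voids. G′ will be measured at 1 rad/s in the linear range with a roughened plate. Unset suspensions with a loss tangent below one will be flagged.

Increases in both G′ and hardness will support reinforcement. Decreases in both without visible voids will suggest weakening. Reduced hardness and cohesiveness with stable G′ and larger voids will be classified as suspected defects, although coarse aggregation cannot be excluded.

Where voids differ, an exploratory control will be degassed before gentle calcium addition and reassessed for voids and hardness. Controls matched for pH will account for acidification by calcium chloride. Expelled mass fraction, s, will give an upper limit on protein content of 15%/(1 − s).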